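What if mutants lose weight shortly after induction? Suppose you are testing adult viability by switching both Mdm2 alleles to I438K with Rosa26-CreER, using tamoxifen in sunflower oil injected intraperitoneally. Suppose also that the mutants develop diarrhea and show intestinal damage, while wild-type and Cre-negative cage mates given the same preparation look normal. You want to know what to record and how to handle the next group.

This pattern is expected with intraperitoneal induction of this line, and it does not show that the genotype is lethal alone. Adults survive the switch when the same doses are given subcutaneously, with efficient recombination, elevated p53 and essentially normal weight and intestines. The unaffected cage mates are misleading because, without the mutation, they cannot reveal its interaction with the procedure.

Euthanize animals that meet humane endpoints, and record the route with the outcome. Induce the next group subcutaneously. Mice over 20 g should receive four consecutive daily doses of 3, 2, 2 and 2 mg. Confirm recombination, and expect sustained high lipase and slightly, temporarily raised liver enzymes even in mice that appear well.

The effect is established only for this allele, driver and schedule. If another stress-sensitizing line sickens, assign a few mutant littermates to each route at identical doses, weigh daily, and compare gut histology and target recombination on a single day, within humane limits. Where recombination is similar and only intraperitoneal dosing injures, treat the illness as dependent on route.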